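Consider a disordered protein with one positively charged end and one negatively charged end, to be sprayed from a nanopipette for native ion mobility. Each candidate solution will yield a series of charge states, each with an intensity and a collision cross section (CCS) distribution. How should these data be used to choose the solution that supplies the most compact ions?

Charge state z contributes an intensity I(z), including adduct peaks, and a CCS distribution p(z, Ω) of unit area. The whole population is therefore

P(Ω) = Σ I(z) p(z, Ω) / Σ I(z).

The compact fraction is the area of P below a fixed cutoff. It falls whenever intensity moves to extended, highly charged ions, even if no peak changes position. Inspecting one charge state can miss this.

Salt can move those weights. For acetylated α-synuclein in roughly 40 nm quartz nanopipettes, even extra ammonium acetate can raise CCS, and NaCl can nearly eliminate compact ions. With NaCl, the direction reflects expansion in solution and is not set by sodium adducts. Screened attraction between the ends is the likely reason. Because salt may also affect charging or suppress signals, P need not measure how far the chain expands.

Another protein or emitter could respond differently. Calculate P for 20 mM ammonium acetate without NaCl and for one saltier sample, matching pH and settings. Keep salt low unless that sample supplies more compact ions.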